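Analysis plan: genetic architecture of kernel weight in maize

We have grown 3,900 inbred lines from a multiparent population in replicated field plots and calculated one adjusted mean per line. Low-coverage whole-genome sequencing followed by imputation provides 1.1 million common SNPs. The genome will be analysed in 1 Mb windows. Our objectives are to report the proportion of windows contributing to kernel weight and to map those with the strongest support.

The proportion, P, will be estimated on about 50,000 evenly spaced SNPs, because causal locations are independent of marker density. Direct estimation from the sequence data is unreliable with so few lines. A common effect variance can admit almost all windows, and window-specific variances hold P near its initial value.

The pilot will use a common variance with prior mean Va/(H × P₀ × W × k), for additive variance Va, mean expected heterozygosity H, initial proportion P₀, W windows and k = 10, with Va expressed on a non-inbred scale. In an included window of m SNPs, each will enter with probability min(1, k/m). Chains initialised at 0.04 and 0.4 will sample P from Beta(1 + w, 1 + W − w), given w included windows.

Because support is limited to cattle simulations, we will require recovery of known proportions simulated on our genotypes. Failed recovery, dependence on initial values or estimates near one will prompt further thinning or a range of assumed values.

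Mapping will use all SNPs, k = 2 and a recalculated variance prior, with P fixed at the pilot mean and then at each credible limit.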